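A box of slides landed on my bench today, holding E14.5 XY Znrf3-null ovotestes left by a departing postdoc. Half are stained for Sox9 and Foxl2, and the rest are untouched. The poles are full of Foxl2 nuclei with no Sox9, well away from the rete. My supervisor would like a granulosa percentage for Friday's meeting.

Distance from the rete doesn't make these granulosa cells. Supporting-like cells expand in this mutant, express Foxl2 and seem to reach the poles, so I would overcount. I'll co-stain the spare slides for Foxl2, Sox9 and Pax8, accepting any Pax8 above negative-control background, because the most Foxl2-rich supporting-like cells are the dimmest. I'll show Foxl2-positive, Sox9-negative cells as a percentage of somatic cells, with and without the Pax8-positive ones. This staining is unvalidated and no known marker separates the types cleanly, so Friday's numbers stay provisional pending single-cell RNA sequencing.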